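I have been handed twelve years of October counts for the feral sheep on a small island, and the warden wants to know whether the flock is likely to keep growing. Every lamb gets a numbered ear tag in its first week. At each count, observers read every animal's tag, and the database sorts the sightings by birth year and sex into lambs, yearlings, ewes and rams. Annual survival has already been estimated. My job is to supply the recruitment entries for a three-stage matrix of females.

My first decision is what to divide the lambs by. When sheep are classed by appearance, a shifting fraction of yearlings, male and female, ends up among the ewes, even if the form has a yearling column. With such data I would pool all yearlings with the ewes, then count yearling females twice in the model to rebuild that denominator.

Could that have happened here? These classes come from tag numbers linked to birth records, so a young ram stays a young ram however much he resembles his mother. The ewe total contains only adult females, and I can use it as it stands.

For each year I will take R = lambs / adult ewes and halve it to get daughters. With stages ordered lamb, yearling, adult, my top row is [0, 0.5 × R × SY, 0.5 × R × SA]. SY and SA are annual yearling and adult survival, and R belongs to the October being projected. The first entry is zero because today's lambs will only be yearlings then, whereas today's surviving yearlings will have joined the ewes.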